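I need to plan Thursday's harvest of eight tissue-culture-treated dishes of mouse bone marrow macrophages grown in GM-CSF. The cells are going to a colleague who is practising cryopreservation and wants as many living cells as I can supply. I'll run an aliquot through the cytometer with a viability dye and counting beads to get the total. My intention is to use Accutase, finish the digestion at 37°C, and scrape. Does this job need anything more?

These are the cells and dishes for which I have to think about warm Accutase. The warmer, longer digestion shifts their CD11b intensity somewhat compared with an enzyme-free harvest on ice. If I were reporting CD11b brightness, I would digest for 10 minutes at room temperature, scrape gently, and check against an EDTA dish.

But what am I actually measuring on Thursday? I am counting cells that exclude a dye. There is no antibody in the tube, and my colleague only needs live material. Whether the shift comes from cleavage or from the cells moving CD11b around, it never enters that count.

Recovery is what matters, and on treated dishes warm digestion plus scraping recovers live GM-CSF macrophages better than cold EDTA or PBS. EDTA would leave only around 70% alive, and I have no assurance that a bench-only digestion would match my usual yield.

I'll give all eight dishes 5 minutes of Accutase at room temperature and 10 minutes at 37°C, then scrape, wash, count and hand them over.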